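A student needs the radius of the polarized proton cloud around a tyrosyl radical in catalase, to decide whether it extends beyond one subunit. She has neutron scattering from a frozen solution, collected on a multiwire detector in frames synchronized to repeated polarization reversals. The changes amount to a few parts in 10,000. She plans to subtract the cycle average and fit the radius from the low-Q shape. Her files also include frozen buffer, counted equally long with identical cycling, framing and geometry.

**Why could her radius be wrong despite excellent statistics?**

Pixel responses can oscillate with the framing by roughly 7 × 10⁻⁴, with phases that shift between rows. Beam leaking past the stop carries this oscillation along the wires into the low-Q data that determine the radius. Subtracting the average removes only static background, and dividing by a beam spot would mistake detector modulation for transmission.

**What should she fit instead?**

She should put sample and buffer on one scale and form Z = I − ⟨I⟩ for each, where ⟨I⟩ is the cycle mean. Over the M frames, indexed by k, she calculates C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M). She subtracts both buffer coefficients at every Q, since signal and artefact can differ in phase, and fits the remainder.

**When can she trust the subunit conclusion?**

Subtraction assumes identical detector behaviour in both runs. She should therefore also fit the sample's Z with her model, NMR-constrained incoherent scattering and a smooth background varying in Q and time. Her conclusion must survive the difference between the two radii.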